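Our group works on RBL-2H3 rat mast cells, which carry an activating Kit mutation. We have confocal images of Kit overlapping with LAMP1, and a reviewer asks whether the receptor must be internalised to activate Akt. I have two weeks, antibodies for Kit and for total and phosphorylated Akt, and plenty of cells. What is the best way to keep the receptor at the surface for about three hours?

The usual first move is to add a clathrin inhibitor and blot for phospho-Akt. Unfortunately, mutant Kit can escape that block through a filipin-sensitive pathway and be degraded in about three hours. Your reviewer could then explain any weaker signal by receptor loss.

Instead, prepare duplicate sets of four cultures: DMSO, 50 µM Pitstop 2, 1 µg/mL fresh filipin, and both drugs added at the same moment. Incubate them in the dark for three hours at 37 °C.

Fix one set in 4% paraformaldehyde for 20 minutes, permeabilise, and stain Kit. Blot the other, separating the mature 160 kDa form from the 145 kDa precursor, and normalise the upper band to a loading control. You want that band to fall with Pitstop 2 and be preserved with both drugs, with staining at the plasma membrane. Then assess phospho-Akt over total Akt, using filipin alone to reveal cholesterol effects.

Not every lab sees the same behaviour, so spend week one confirming the rescue. If it fails, titrate filipin while watching membrane integrity, and consider whether serum is binding the drugs.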